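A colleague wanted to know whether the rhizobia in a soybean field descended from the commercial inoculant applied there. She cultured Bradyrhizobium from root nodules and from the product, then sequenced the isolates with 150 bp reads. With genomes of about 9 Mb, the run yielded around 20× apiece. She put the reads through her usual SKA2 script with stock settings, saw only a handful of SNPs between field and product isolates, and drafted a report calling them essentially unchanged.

Her conclusion is premature. SKA2 ignores k-mers counted fewer than five times, and at this depth that can hide half or more of the true differences without any warning. She should fit the count histograms with `ska cov`, using her build's k and including the weakest libraries. After inspecting the fits, she should repeat `ska build` on the reads with the resulting `--min-count`, typically 3 here. Split k-mer totals from `ska nk` should approach the genome size. The report can stand if recalculated distances stay small across nearby thresholds, and it should state both depth and threshold.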